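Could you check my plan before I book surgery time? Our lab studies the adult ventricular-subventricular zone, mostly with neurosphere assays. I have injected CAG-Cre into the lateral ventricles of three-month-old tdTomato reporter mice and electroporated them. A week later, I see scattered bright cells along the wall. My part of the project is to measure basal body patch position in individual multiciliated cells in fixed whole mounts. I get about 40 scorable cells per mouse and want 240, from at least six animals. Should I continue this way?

Keep your electroporation protocol and book the surgeries. At 40 scorable cells per mouse, 240 cells require six mice, which also meets your minimum number of animals. Allow a spare for a missed injection.

This delivery route causes trouble when the goal is labeled neurospheres. In adults, plasmid driven from the ventricle mostly enters cells in the ependymal layer and essentially misses the sphere-forming lineage, even with a GFAP promoter or an eight-week wait. A labmate who needed labeled spheres should give tamoxifen to GFAP-CreERT2 reporter mice.

You are measuring multiciliated cells in fixed tissue. Those are the ependymal cells that the plasmid readily reaches, and nothing in your readout requires them to form spheres. Your pilot yield is therefore a fair basis for planning.

Use the same pulse settings and one-week interval throughout. Stain the whole mounts for basal bodies and cell borders, image the same region of each wall, and measure patch position in the red multiciliated cells. Summarize the measurements by mouse, treating each animal as one biological replicate.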